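When is an untreated sample already partly treated? Consider a fungus whose only copy of a gene can be shut down with a drug. Even without the drug it may be abnormal, possibly because natural regulation has been lost. Comparing drug with no drug then undervalues the gene. Any reference that shares some of an effect conceals that share.

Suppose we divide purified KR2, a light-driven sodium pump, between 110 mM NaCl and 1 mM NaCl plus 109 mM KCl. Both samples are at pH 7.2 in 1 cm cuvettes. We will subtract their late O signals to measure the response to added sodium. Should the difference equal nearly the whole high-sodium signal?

| Role | Fungus | KR2 |
|---|---|---|
| Treatment | Drug added | High sodium |
| Assumed zero | Undrugged strain | KCl buffer |
| Hidden contribution | Existing defect | Response to potassium |
| Better reference | Wild-type parent | Potassium-free buffer |

The difference may fall a little short. KR2 can carry potassium weakly, which is probably why this KCl buffer can give a small O signal when 1 mM sodium alone gives hardly any. Subtracting it undervalues sodium.

Evidence from different labs is mixed, so test for this. Add a sample containing 1 mM sodium and 109 mM N-methyl-D-glucamine, which is not pumped, at identical pH and ionic strength. Subtract its signal from each of the others to estimate the sodium and potassium responses separately. Report these as spectral changes only: O can vary without transport varying, so a flat trace does not establish proton pumping.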